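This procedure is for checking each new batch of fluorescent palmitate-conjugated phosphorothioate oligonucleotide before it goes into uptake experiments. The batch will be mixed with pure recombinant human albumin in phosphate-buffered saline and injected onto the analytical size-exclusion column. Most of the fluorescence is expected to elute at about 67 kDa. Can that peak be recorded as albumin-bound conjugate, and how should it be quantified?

Yes, record it as albumin-bound. Assigning a carrier from elution position is unsafe in plasma, where several proteins have similar sizes and the conjugate can remain at 60–80 kDa even in samples from albumin-knockout mice. This mixture contains albumin as its only protein, so the ordinary assignment holds.

1. Equilibrate the column in the sample buffer until the baseline is steady. Using the same buffer avoids changing the binding conditions unnecessarily at injection.
2. Inject albumin alone, recording absorbance at 280 nm and fluorescence. This locates the protein and supplies the background to subtract.
3. Inject the conjugate alone at its working concentration. This locates unbound material and shows where to place the integration boundary.
4. Mix conjugate and albumin at the concentrations planned for the uptake experiments, and incubate for at least 30 minutes at 25°C. Keep these conditions fixed, because the proportion bound depends on them.
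5. Inject the mixture using the same volume and flow rate as the references. Matching the runs lets you overlay the traces directly.
6. Subtract the background, then integrate the fluorescence that has moved to the albumin position and the fluorescence at the free position. Include any albumin dimer shoulder in the bound area, since it is the same protein.
7. Calculate the percentage recovered bound as 100 × bound area/(bound area + free area). This wording ties the value to what leaves the column and gives a consistent basis for comparing batches.
8. Repeat with a separately prepared mixture and with the reference batch. These runs distinguish a batch difference from pipetting or day-to-day variation.

Skip carrier ranking, depletion and add-back, since there is no second protein to distinguish. Enter the result as albumin-bound conjugate and release the batch if it meets the lab's acceptance range.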